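# A pathway reporter can worsen the partial knockdown it is meant to monitor

In the Drosophila larval eye disc, a reporter that controls tolerate makes a partial knockdown more severe. With ey-Gal4-driven RNAi against Cdc16, a subunit of the APC/C ubiquitin ligase, the morphogenetic furrow, the moving front of photoreceptor differentiation, forms but progresses poorly. When these animals also carry dpp-lacZ, a transcriptional reporter for the furrow-promoting signal Dpp, the furrow does not form. Discs carrying the reporter without the knockdown still form one.

A knockdown that impairs progression therefore looks as if it blocks initiation. The usual design, with the reporter in both control and knockdown animals, cannot reveal this, because any interaction is counted as the knockdown's own effect. Normal-looking reporter controls do not establish neutrality, since healthy tissue can tolerate a disturbance that weakened tissue cannot. Nor does the reporter's overall signal give warning. Its total intensity and area are not detectably changed by the knockdown, in agreement with phospho-Mad staining for Dpp activity. What misleads here is the morphology.

One possible reason is that the reporter's extra, nonfunctional copy of dpp regulatory DNA dilutes Dpp's activation of its own gene, although an effect of the insertion site or genetic background remains open. Whichever is right, animals without the reporter show what the knockdown itself does. A workable way to classify the defect is to score their furrow morphology and stain for the neuronal marker Elav. A furrow and photoreceptors at the posterior midline show that initiation occurred. Phospho-Mad staining lets you measure Dpp activity in the same discs without a reporter.

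To check a reporter, compare knockdown animals with and without it, ideally siblings raised at one temperature, under conditions where the defect still has room to worsen. Score both by features independent of the reporter, such as furrow presence and the Elav-positive fraction of the eye field. A consistent difference means that the reporter, or something inherited with it, modifies the phenotype.

This enhancement is known for one dpp-lacZ line with one RNAi line and driver. Whether it extends to other reporters, knockdowns, hypomorphic alleles or tissues isn't established. Reporters remain reasonable tools for reading pathway activity, and the usual design is fine when the reporter leaves the knockdown's severity unchanged. Until you know that, define the phenotype in reporter-free animals, and do not attribute a defect seen only in reporter carriers to the knockdown alone.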